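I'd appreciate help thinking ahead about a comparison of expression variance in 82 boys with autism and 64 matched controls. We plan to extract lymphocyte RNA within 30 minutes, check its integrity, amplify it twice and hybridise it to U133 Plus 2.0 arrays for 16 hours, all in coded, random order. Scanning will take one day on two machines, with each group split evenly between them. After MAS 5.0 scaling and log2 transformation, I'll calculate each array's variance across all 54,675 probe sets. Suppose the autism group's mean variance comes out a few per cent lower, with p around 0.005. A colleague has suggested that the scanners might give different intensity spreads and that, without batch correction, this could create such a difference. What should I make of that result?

I'll start with how a scanner could affect this statistic. A simple gain difference becomes an additive constant after log2 and leaves the variance unchanged. Differences in noise floor or saturation, however, can stretch or compress the distribution, and MAS 5.0 scaling won't remove them. So the machines could well give different variances.

But could that separate the groups? Each scanner reads 41 cases and 32 controls, so any offset enters both group means equally and cancels. Even if one machine gave variances 10% higher, both means would rise by about 5%. An uncorrected offset adds scatter within groups, which tends to make the test conservative. To create a difference, a scanner would have to treat cases and controls differently, and I see no plausible route with coded samples in random order.

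I also wonder about RNA degradation and double amplification, since both can change the intensity spread. They would need to differ systematically by group, though, and prompt extraction, integrity checks and randomised processing make that unlikely.

I would therefore take the result as good evidence that the autism group has a modestly narrower spread of log expression across probe sets, which scanner differences do not explain. Adding scanner as a covariate should leave the estimate essentially unchanged and may sharpen it. I'd describe it as an association in the spread within each boy's lymphocyte profile, since it doesn't measure variability between boys or establish a cause.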